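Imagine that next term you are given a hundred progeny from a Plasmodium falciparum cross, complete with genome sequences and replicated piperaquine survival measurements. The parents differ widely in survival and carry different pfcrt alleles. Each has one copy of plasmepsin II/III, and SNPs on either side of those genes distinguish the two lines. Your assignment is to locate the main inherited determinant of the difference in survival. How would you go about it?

Run the ordinary marker scan across the whole genome. At each informative SNP, you compare a model in which survival depends on the parental allele with a model in which it does not, and you express the improvement as a LOD score. Use one averaged phenotype for each genetically distinct clone, so that you count no offspring twice.

Now, some of you heard piperaquine and thought of gene dosage. When a parent brings an amplified plasmepsin II/III array into a cross, its offspring can receive the neighboring SNPs with fewer copies, and a scan can overlook a real effect. There you would count copies in every clone and test them within each pfcrt genotype. But look at our parents. They have one copy each, so there is no amplification to hand down. You are after a large, stably inherited effect, and markers find those well.

So shuffle the phenotypes a thousand times, save the highest LOD from each shuffle, and take the 95th percentile as your threshold. Report the strongest peak above it, with its support interval and allele effect.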